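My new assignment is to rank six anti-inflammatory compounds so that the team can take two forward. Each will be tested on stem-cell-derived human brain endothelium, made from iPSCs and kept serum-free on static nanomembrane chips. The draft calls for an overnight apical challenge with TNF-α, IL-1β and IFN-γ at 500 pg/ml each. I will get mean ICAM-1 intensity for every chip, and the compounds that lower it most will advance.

The ranking depends on the challenge leaving an activated layer in place. In this kind of culture, 10 pg/ml each gives modest activation with some leak, 25 disrupts most barriers, and 50 to 100 causes noticeable cell loss. At 500, a dim chip might simply have few cells, and a compound that preserved cells could rank last. The pattern comes from one line, and the cell loss is only described qualitatively, so I need to see it in ours.

First I'll run a compound-free pilot at 0, 1, 10, 25, 50, 100 and 500 pg/ml each, with the screen's medium and timing. Every chip gets its dose apically.

Before any assay, I'll search each live layer for gaps under phase contrast. Chips too damaged to continue go in the results table, since leaving them out would make the challenge seem gentler than it is.

Then I'll measure lucifer yellow passage for an hour, because I can't see every leak. The correction is 1/Pe = 1/Ps − 1/Pm, with Pe for the endothelium, Ps for the whole system and Pm for coated chips without cells. If we use dual-scale membranes with 3-μm pores, fluid will run through the blank too freely, and I'll report Ps. Otherwise I'll call Pe up to 0.6 × 10⁻³ cm/min tight, as long as our unstimulated chips pass.

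Last comes ICAM-1, normalized to controls from the same experiment. The rough doubling at 25 pg/ml is tempting for a screen, but it comes with about threefold permeability. Adding pericytes wouldn't solve that, because cocultures leak about as much.

Since we are ranking effects on activation, I'll write 10 pg/ml each into the draft. I'll reduce it for cell loss or unwanted leak, and raise it only if the layer stays tight and there is no usable ICAM-1 response.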